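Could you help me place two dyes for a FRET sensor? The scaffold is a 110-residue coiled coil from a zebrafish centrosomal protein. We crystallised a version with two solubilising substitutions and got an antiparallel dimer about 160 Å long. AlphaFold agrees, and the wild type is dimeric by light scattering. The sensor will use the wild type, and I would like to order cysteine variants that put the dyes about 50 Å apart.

What catches my eye is that your experimental distances all come from a crystallised mutant, while your only solution measurement is a mass. Two chains folded into hairpins weigh the same as two straight ones, yet would put your dyes somewhere quite different. AlphaFold cannot settle this, because helix packings are close in energy and it may pick the same wrong one as the crystal. Hold the order until you have done steps 3 and 4.

1. Measure wild-type and mutant masses over a tenfold concentration range. Solubilising substitutions can change the assembly.

2. Run size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) on the wild type, choosing a loading that gives one main species.

3. Read the length from where the distance distribution, P(r), falls to zero. Allowing for residues missing from the crystal, expect about 160 Å if it is extended. Around 80 Å suggests folding back.

4. Plot ln[qI(q)] against q², where I is intensity and q = 4π sin(θ)/λ. The cross-sectional radius is Rc = √(−2 × slope), using the straight portion with qRc under about 1.3. Two helices typically give 8–9 Å and four give 10–14 Å. These guides fail for mixtures and globular proteins.

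5. Fit each candidate, with all residues included, to the full curve. Look for χ² around 1–2 and featureless residuals, together with the right mass, length and thickness.

6. If the particle is short and thick, build a hairpin dimer and refit. Should an extended antiparallel tetramer structure be available, cut it at its midpoint and connect adjacent helix ends with short loops, keeping the hydrophobic core.

7. Run replicate molecular dynamics alongside controls shifted in register by one to eight residues. A plausible model should hold while the controls drift.

Then choose exposed sites 50 Å apart on the supported model. Scattering cannot separate similarly shaped registers or orientations, so confirm those by crosslinking or mutagenesis.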